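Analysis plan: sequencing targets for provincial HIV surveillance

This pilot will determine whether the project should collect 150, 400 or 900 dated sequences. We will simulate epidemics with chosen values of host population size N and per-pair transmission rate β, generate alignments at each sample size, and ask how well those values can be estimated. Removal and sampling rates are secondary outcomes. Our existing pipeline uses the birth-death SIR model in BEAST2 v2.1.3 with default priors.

Estimate N and β at each sample size by approximate Bayesian computation with a tree-shape kernel (kernel-ABC), and retain BEAST2 for the secondary outcomes. In idealized simulations of roughly 100 to 1,000 tips, our pipeline's configuration inflates N about fivefold and typically understates β about tenfold, despite converging. Choosing a sample size by interval width alone could therefore buy precision around wrong values.

Each alignment will yield a rooted, time-scaled maximum-likelihood tree as its target. Every chain step will generate ten trees, randomly pruned to the target's size. All trees will be ladderized and rescaled to a mean branch length of one, and normalized subset-tree kernel scores against the target will be averaged (decay 0.35, branch-length tolerance 2). Chains will use bounded uniform priors for about 10,000 steps, with acceptance tolerance declining from 0.02 to 0.01.

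Because findings on the bias vary among laboratories, we will also score our pipeline's estimates against the generating values. Kernel-ABC intervals can remain wide, so we will set the sequencing target on both their width and the estimates' distance from the truth.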